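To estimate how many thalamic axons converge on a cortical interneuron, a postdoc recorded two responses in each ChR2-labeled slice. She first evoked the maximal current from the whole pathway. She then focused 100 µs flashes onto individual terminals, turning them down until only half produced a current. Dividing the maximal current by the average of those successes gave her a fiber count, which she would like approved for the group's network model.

Hold the count until the denominator is checked. Barely stimulated terminals can produce tardy, poorly timed currents of miniature size. If these are about 40% of the unitary response, the count is inflated about 2.5-fold. She should map responses against flash energy for each terminal, relying on tight focus for selectivity, and divide by the success amplitude where size and failures plateau and timing sharpens. Support for this bias is mixed across laboratories, so her own curves should decide the matter, with no fixed correction factor applied.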